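A plant geneticist would naturally assume that a confidently aligned DNA read which differs from the reference genome reveals a variant. Yet reads from regions that the reference lacks settle on similar repeats elsewhere, and their differences become clusters of false variants.

In hybrid yeast, a few adjacent markers showing only one parent's version suggest that the other was lost. Some such runs are false, probably because occasional genotyping errors add up over thousands of markers. Both analyses turn everyday mismatches into discoveries.

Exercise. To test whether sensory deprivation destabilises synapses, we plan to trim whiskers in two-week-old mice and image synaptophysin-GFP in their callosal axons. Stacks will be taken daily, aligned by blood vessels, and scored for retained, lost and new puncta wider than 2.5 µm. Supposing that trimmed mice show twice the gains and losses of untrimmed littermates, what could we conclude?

Solution. Any disagreement between two images is scored as an event, so whatever else makes them disagree swells the total. Yesterday's stack is the reference, and a displaced punctum is the misplaced read, scored here twice, as a loss and a gain. Turnover would be overstated in both groups, and trimming might merely have increased mobility. We could not conclude that synapses were less stable.

A size cutoff helps in yeast, but fails here. Developing puncta move, split and merge within minutes, and about a tenth of even the large ones shift in five minutes. Use the daily stacks only to compare net changes in puncta per volume. To follow individuals, take stacks every 30 seconds for up to 30 minutes in both groups, and report movement, splitting and merging separately.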